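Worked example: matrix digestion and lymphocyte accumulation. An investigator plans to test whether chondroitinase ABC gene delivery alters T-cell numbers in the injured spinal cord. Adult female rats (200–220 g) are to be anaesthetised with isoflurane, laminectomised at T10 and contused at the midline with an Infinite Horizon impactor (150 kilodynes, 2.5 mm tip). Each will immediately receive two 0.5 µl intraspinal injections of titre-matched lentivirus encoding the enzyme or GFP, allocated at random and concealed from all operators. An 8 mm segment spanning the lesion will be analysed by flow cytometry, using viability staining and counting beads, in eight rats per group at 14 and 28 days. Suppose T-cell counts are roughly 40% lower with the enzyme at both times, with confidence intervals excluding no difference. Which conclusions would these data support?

Let's first ask whether one group could simply have been hit harder. The impactor controls force, and we might expect scatter of roughly 5 to 10% between rats. With eight per group, that leaves chance differences in mean force of a few percent, against a 40% difference in cells. Displacement varies more, but concealed randomisation prevents systematic bias, and the imbalance would have to recur in separate animals at both times. The recorded force and displacement can confirm this unlikely explanation is absent.

Next, could digestion change how many cells we recover? Beads correct for the volume sampled, but not for cells left in tissue. To create this result, recovery would have to drop to 60% of the control value. Loosening the matrix should, if anything, help release small lymphocytes, so this is also unlikely.

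Finally, we can compare timescales. Lentiviral expression builds over a few days and persists for weeks, so the enzyme's short life at body temperature is offset by continued production. Both sampling times fall within that window.

We can therefore conclude that chondroitinase gene delivery reduces T-cell numbers in the lesion segment by roughly 40% relative to GFP vector at 14 and 28 days, with the precision given by the intervals. The counts do not distinguish reduced entry, retention, proliferation or survival, or a direct matrix effect from one secondary to tissue sparing. Nor do they establish which subsets changed or whether function improved.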